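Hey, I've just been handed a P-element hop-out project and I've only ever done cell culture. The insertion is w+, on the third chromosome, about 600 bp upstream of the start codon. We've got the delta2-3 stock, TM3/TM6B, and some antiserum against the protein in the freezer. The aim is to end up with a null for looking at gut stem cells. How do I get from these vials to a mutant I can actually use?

You'll mobilise the element and screen for imprecise excisions that abolish the protein. Allow about three months at 25°C, using a white mutant background throughout.

- Cross insertion virgins to delta2-3 males.
- Cross mottled-eyed sons carrying both to TM3/TM6B virgins.
- Cross single white-eyed, balanced sons lacking the transposase chromosome's marker to TM3/TM6B virgins, then establish stocks over TM6B. Aim for 200 independent lines, as useful deletions often make up only a few percent.
- Test your antiserum on wild-type and homozygous deficiency embryos. If it's specific, stain homozygotes from every line, since PCR can miss small or distant lesions. Otherwise rely on PCR.
- Run PCR with primers 2 to 3 kb either side, and sequence shorter products. Ideally, you want the start codon removed and neighbouring genes intact.
- Confirm protein loss over a deficiency. Keep confirmed lines even with normal-sized bands, and sequence their whole locus, including introns.

Keep a precise excision with normal protein as your control. If homozygotes die, use MARCM gut clones. If you get no null, use CRISPR.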